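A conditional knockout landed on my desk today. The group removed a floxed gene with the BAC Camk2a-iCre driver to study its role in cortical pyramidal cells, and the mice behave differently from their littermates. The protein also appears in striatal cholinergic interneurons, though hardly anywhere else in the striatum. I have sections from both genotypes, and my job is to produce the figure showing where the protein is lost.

My first instinct was to image cortex and label the interneurons as spared. That would probably be wrong, because this driver reaches about four in five of them. If our allele deletes efficiently, positive striatal nuclei should drop by 80–90%, even with every neuron alive. Adult CaMKIIα staining cannot reassure me, since a brief spell of Cre expression deletes a gene permanently.

So the figure needs three striatal panels. The first will show protein with choline acetyltransferase (ChAT) in controls, giving the cholinergic fraction of expressing cells, f. The second will show a reporter cross, giving the labeled fraction of ChAT cells, r. The third will compare positive nuclei per square millimeter in matched sections against the predicted mutant-to-control ratio, 1 − f × r, with ChAT density alongside to check survival. I want real counts because the evidence behind my expectation is narrow and loci differ.

If both regions lose the protein, I can't call the behavior cortical. I would propose injecting a Cre virus into cortex to test that.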